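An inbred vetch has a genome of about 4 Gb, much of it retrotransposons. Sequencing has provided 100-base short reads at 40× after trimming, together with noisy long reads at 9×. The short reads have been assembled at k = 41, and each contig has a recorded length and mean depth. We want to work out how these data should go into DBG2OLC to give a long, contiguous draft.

A read of length L contains L − k + 1 k-mers. At trimmed coverage C, single-copy sequence therefore has k-mer depth D ≈ C × (L − k + 1)/L, here 24.

When n repeat copies collapse into one contig, its depth approaches nD. DBG2OLC infers overlaps from shared contigs, so that contig links reads from n different places. Supplying everything thus introduces false overlaps. Sequencing errors rarely recur, so they yield contigs far below D, while tiny contigs hold too few k-mers to match noisy reads reliably.

It follows that good anchors are reasonably long and lie near D. Plot depth against length, read the actual D from the long contigs, and initially keep those exceeding 300 bp between 0.5D and 1.5D. Heterozygous sequence sits near 0.5D, so outbred material may need a lower floor.

Because the long reads still contain the discarded sequence, removing even most contigs can raise both total length and N50. This argument does not guarantee a gain, and practical evidence is sparse, so also assemble the unfiltered set with matching parameters.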